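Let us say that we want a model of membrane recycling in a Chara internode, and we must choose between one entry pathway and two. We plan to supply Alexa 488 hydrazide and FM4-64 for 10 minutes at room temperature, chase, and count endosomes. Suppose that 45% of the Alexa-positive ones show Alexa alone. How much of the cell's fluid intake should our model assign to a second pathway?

You may want to write down 45%, but look at what would rest on that number. It would create a pathway, set its flux, and feed into every recycling rate we calculate.

Now, a short warm pulse in Chara ordinarily leaves more than two in five Alexa-positive endosomes without an FM4-64 signal. Give the same kind of cell 2 mM Alexa and 10 µM FM4-64 together for 45 minutes on ice, chase for about 40 minutes at room temperature, and fewer than one in ten lack it. Most of the evidence for our second pathway goes away when we change the labelling.

Why? Perhaps the wall releases the dyes to the membrane at different times, though that is conjecture. Cold might also change traffic, so we haven't disproved sorting. To pursue it, we would add 10 and 45 minute warm loads, match the wash, chase and imaging, and count both single-colour classes per cell.

So we assign no flux from that 45%. We collect our overlap data with the cold load, and we add a second pathway only on further evidence.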